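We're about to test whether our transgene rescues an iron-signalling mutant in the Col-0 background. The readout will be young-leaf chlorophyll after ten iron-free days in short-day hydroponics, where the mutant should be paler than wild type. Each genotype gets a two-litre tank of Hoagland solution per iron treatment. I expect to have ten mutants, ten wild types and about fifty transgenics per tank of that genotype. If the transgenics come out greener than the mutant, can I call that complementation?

You couldn't with that layout. The transgenics would have 40 ml each and the others 200 ml. Sharing solution among more plants reduces iron chlorosis by itself, so an inactive construct could appear to rescue the mutant.

Put ten plants in every two-litre tank, which meets the target of 100–400 ml apiece. Spread the transgenics over additional tanks, and sow enough of the other genotypes for at least three tanks each per iron treatment. Renew them all together.

After three weeks on complete solution, remove only the iron. Maintain the sulphate and the full doses of manganese and zinc. These two metals drive some of the chlorosis, and cutting both would fade the symptom you need to score.

At harvest, shake five 0.35 cm discs from the youngest leaves in 1 ml of pure acetone in darkness. Calculate µg/ml from the absorbances as 7.05 × A661.6 + 18.09 × A644.8, then multiply by 1 ml and divide by 0.48 cm². Call it complementation if, across these matched tanks, the transgene restores chlorophyll from the mutant level to about that of wild type.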